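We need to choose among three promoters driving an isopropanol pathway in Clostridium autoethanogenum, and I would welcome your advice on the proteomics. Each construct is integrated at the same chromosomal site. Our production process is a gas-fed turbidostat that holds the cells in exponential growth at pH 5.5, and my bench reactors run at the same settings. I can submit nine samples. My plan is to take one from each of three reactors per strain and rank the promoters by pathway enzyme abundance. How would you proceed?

An enzyme measurement describes the growth state in which the cells were collected. That causes trouble in batch production, where strains that look alike early can differ by stationary phase, for instance because plasmid expression fades under selection. Your turbidostat keeps the cells growing exponentially, so production has no stationary phase for a sample to miss. Exponential sampling is right, and your nine samples are well allocated.

Wait until dilution rate and isopropanol concentration are steady, with gas supply and pH matched across reactors. Draw 15–50 mL from each, depending on density, and chill it. Pellet for 10 minutes at 4,000 × g and 4 °C, keep the liquid for product analysis, and store the cells at −80 °C.

Use peptide standards to report every pathway enzyme in nanograms per microgram of soluble protein, with operon and pathway totals. Include a native carbon-fixation enzyme for comparison, allowing that it may vary too. Rank the promoters on the replicate means, then confirm against isopropanol output, which should have the last word.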